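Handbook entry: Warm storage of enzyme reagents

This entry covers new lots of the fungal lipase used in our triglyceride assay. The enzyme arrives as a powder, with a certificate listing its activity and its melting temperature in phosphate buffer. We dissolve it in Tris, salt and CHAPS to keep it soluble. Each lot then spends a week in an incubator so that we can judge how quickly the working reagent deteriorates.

1. Set the certificate's melting temperature (Tm) aside, because it describes another buffer. Even mild detergent can matter: 0.75% CHAPS appears to cost a scaffolded coronavirus receptor-binding domain about 12 °C. Evidence is sparse, and some enzymes gain stability, so test the lipase itself.

2. Record tryptophan fluorescence from 20 to 95 °C in the working reagent and in a matching sample lacking CHAPS. This step matters most, since it reveals the shift you actually have.

3. Plot barycentric mean wavelength against temperature. Mark where it leaves the baseline and where the first transition is steepest, which give the onset and Tm.

4. Set the incubator 10–12 °C below that Tm and under the onset. A habitual 37 °C could land on the midpoint, leaving half the enzyme unfolded immediately.

5. Compare activity with a −70 °C reference on days 0, 1, 3 and 7. An early fall suggests excessive heat.

6. Judge folding from the curve. Clear solutions can contain unfolded enzyme, and cooled samples may refold before they are assayed.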